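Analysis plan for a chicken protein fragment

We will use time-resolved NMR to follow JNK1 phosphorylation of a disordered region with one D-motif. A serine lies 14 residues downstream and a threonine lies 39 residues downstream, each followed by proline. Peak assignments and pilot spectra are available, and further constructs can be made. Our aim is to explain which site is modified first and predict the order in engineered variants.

Each curve arises as docked JNK1 samples a flexible chain, with rates at these spacings set mainly by acceptor and flanks. A simple rate-versus-distance analysis would wrongly credit proximity for serine's advantage. We will therefore fit p(t) = 1 − exp(−kt) after separately swapping segments, moving the D-motif and exchanging acceptors between matched flanks. Sites will stay 13 to 43 residues downstream, as upstream placement strongly suppresses phosphorylation. We expect order to follow sequence. Because other groups report mixed findings, analysts must check that expectation against each comparison.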